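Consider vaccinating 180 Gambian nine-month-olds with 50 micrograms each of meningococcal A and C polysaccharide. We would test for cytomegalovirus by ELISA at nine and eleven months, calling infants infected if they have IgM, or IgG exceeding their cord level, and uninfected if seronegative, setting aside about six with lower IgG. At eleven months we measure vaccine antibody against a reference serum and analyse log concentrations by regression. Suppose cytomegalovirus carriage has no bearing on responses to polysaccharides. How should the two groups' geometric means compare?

Both groups receive the same dose at the same age and are bled after the same interval, so without an effect of cytomegalovirus we have no reason to expect their responses to differ.

We might ask whether setting aside the infants with low IgG could create a difference, since they may be uninfected and merely carrying the last of their maternal antibody. However, they number about six of 180, or 3%, and are excluded on cytomegalovirus serology without reference to their vaccine response. Leftover maternal antibody to the virus does not bind meningococcal polysaccharide, so they should respond like everyone else. Even if all six belonged in an uninfected group totalling, say, fifty and responded twice as well, including them would raise its geometric mean by only about 9%, well within sampling error. Omitting them costs us only a little precision.

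We therefore expect similar geometric means in infected and uninfected infants for both A and C polysaccharides, with ratios near 1 and confidence intervals that will usually include 1.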